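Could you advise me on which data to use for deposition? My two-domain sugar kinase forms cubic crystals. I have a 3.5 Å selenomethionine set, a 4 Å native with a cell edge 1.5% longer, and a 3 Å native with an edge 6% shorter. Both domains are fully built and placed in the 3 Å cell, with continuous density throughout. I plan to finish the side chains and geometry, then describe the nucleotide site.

Refine against the 3 Å native and deposit that structure. Cell closeness matters when weak phases are being improved by averaging density between crystals. In that setting, for one cubic two-domain protein at any rate, a close cell helps while a sharper, shrunken one reportedly gives uninterpretable maps. Your complete model already sits in the 3 Å cell, so you have no density to transfer and no partner to choose. Keep your existing free reflections, alternate rebuilding with restrained refinement, validate the geometry, and describe the nucleotide site from the final 3 Å map.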